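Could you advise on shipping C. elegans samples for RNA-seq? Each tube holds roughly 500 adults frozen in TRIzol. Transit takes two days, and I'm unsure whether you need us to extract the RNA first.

Ask your sequencing facility whether to extract first, as I'm an AI assistant and won't be receiving the samples. Most expect purified RNA, though many extract from TRIzol for a fee. Either way, 500 adults is normally plenty, and two days on dry ice is routine.

1. Confirm that they accept TRIzol and will disrupt the worms, since the cuticle limits yield. Tell them the volume and whether you've already done freeze-thaw cycles.

2. If they want RNA, freeze, thaw and vortex three to five times, extract with chloroform, and clean up on a column with DNase. Typical requirements are 500 ng to 1 µg, an A260/280 near 2.0 and a RIN of at least 7 or 8.

3. Keep the tubes at −80°C until packing, then seal them in a secondary container with absorbent material.

4. Bury that in 5 to 10 kg of dry ice in a vented foam shipper, enough to cover a delay.

5. Have your shipping office check the paperwork, because both dry ice and phenol-containing TRIzol are regulated.

6. Send on a Monday or Tuesday, email the tracking number and sample sheet, and keep backups if you can.

Have all samples extracted in one place by the same method to limit batch effects.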